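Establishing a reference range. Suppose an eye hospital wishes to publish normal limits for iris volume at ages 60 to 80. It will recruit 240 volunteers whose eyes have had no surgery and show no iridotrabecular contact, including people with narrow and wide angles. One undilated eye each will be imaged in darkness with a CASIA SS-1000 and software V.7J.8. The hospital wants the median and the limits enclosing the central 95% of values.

A range built hastily from the automatic readings would sit too low, and its limits would carry outlining error as well as real anatomical variation. The software misses the iris root on nearly every slice and the pupil margin on about half or more, even when the scan is clear. With narrow and wide angles alike, iris volume averages some 3 µL, or 7-10%, below expert tracing. Chamber volume is only about 1% too high and gives little warning.

Shifting the whole range upward by 3 µL provides a rough estimate at best. The loss differs widely from eye to eye, and a constant cannot restore each eye to its proper place in the distribution. That matters especially for limits set by the few eyes at either extreme.

The omissions may reflect poor contrast where pigment absorbs the light, or a programmed boundary that differs from a reader's. Because the root is indistinct, liberal hand tracing could also supply part of the gap. The published range should therefore say how its borders were drawn.

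Each eye is processed as follows.

1. Open the scan in the built-in editor and inspect all 128 radial slices, which lie 1.4 degrees apart.
2. On each slice, extend the iris to its junction with the ciliary body and to the pupil margin. This step deserves the most care.
3. Place the angle recess at the apex of the angle, as the software tends to leave it on the ciliary body.
4. Redraw the posterior iris and anterior lens surfaces where they depart from the image.
5. Review the edits, for example by having another reader check each slice.
6. Recompute both iris and chamber volume.

The hospital should take the median and the 2.5th and 97.5th percentiles from the recomputed iris volumes, and require the same corrections for any patient compared with that range.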